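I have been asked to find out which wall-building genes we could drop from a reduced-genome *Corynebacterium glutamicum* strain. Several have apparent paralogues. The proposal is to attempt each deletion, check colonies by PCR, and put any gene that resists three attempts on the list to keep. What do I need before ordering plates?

The natural move is to repeat failures on our usual agar, but I could be repeating the same miss. Walled *Kitasatospora viridifaciens* gives no *murG* deletions on routine maltose-yeast extract plates, although mutants selected on high-sucrose L-phase medium (LPMA) later sporulate normally on them. Growing somewhere does not guarantee being recoverable there.

Whether LPMA helps *Corynebacterium* is something I must find out. I'll divide each transformation between our agar and complete LPMA, run a dispensable gene control, count PCR-confirmed deletions per colony screened, and build on whichever medium delivers.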